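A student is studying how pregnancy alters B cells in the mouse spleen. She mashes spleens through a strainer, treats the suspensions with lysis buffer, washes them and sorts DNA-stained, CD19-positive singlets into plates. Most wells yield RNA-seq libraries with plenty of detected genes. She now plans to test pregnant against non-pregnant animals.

Spleen is rich in red cells, and her gates do not specifically exclude them.

1. What could standard filtering miss?

It could miss B cells accompanied by globin-rich passengers. Roughly two in five blood wells can contain globin, but she must measure the frequency for spleen.

2. How can she find them?

She should plot each well's mean log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, marking tiers wherever valleys separate peaks.

3. Should she discard them?

No, they still contain useful B cells. She should make tier a covariate, because globin diverts reads from other genes.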